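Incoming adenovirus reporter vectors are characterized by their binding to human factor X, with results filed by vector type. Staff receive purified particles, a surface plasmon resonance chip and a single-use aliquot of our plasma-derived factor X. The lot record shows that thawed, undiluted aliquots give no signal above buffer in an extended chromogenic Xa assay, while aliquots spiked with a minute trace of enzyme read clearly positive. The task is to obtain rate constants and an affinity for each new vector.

1. Read the lot record before starting. When a plasma-derived stock carries active Xa, some adenovirus types give disturbed measurements while others behave normally. Such stocks need 125 µM GGACK for 30 minutes on ice and then dialysis. Our lot has passed a sensitive activity test, and the spiked control shows that the test works in this material. Use it as supplied, because an inhibitor would have nothing to act on.

2. Dialyze the particles and factor X in separate cassettes at 4°C. Use 10 mM HEPES at pH 7.4 with 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. Matching buffers reduces refractive index jumps, and these cation levels are close to physiological.

3. Determine the protein concentration afterward, since dialysis can change the volume. A 1 mg/mL solution is 17 µM and reads about 1.16 at 280 nm in a 1 cm cell.

4. Supplement fresh dialysis buffer with 0.1% bovine serum albumin and 0.05% polysorbate 20. This running buffer limits losses to tubing and nonspecific binding.

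5. Attach about 300–5,000 response units of particles. Stay as low as the signal permits, because crowded surfaces encourage rebinding and transport limitation.

6. Scout the affinity, then select at least four concentrations that bracket it, with one run twice. Scouting matters because KD can lie below 1 nM.

7. Deliver samples at 50 µL/min. Lengthen one dissociation period for tight binders so that their slow decay can be measured.

8. Strip bound protein for two minutes using running buffer made with 3 mm EDTA (3 millimolar) in place of calcium and magnesium. Allow one minute in normal running buffer to restore the cations needed for binding.

9. Remove reference and blank responses, apply a global 1:1 fit, and file kon, koff and KD = koff/kon. If the fit is poor, leave the constants unreported and examine aggregation and mass transport.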